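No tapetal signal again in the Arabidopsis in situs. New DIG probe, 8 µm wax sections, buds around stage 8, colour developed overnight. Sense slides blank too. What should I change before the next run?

I'd suspect the new probe first. Confirm the insert orientation and polymerase really give antisense, check the transcript on a gel, and dot blot dilutions against a labelled control. Remake it if degraded or weakly labelled.

Stage comes next. If you mean floral stage 8, the tapetum is barely forming, so include stages 9 and 10. Anther stage 8 has a tapetum, but early genes may already be off.

Run whole inflorescence sections with a proven probe alongside, such as histone H4. If only the control works, try three times more probe, hybridise at 50 °C and develop for two to three days. If both fail, use fresh antibody and substrate, and titrate proteinase K around 1 µg/mL for 30 minutes at 37 °C. Failing that, fix fresh tissue.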